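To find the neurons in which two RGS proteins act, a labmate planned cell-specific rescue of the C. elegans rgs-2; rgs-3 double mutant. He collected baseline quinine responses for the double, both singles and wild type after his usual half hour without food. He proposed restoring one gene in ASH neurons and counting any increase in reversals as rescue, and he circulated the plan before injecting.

His definition of rescue may point the wrong way. Single mutants turn from poor responders into hypersensitive ones by about 30 minutes off food, but the double takes 45 to 60, after which rescue could mean fewer reversals to dilute quinine. He should first run every genotype, and later every transgenic line, alongside wild type at 10, 30, 45 and 60 minutes, using fresh animals with buffer, 1 mM and 10 mM quinine. This also checks those tentative timings. Restoring one gene should then be judged against the corresponding single mutant's whole curve.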